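"No binders in this library" would be my mistaken verdict after three fruitless rounds of selecting phage on sugars. From my reading, rare binders can need six to eight rounds to become common enough to pick, perhaps because they grip weakly and multiply slowly.

I would also have misfiled certain cancer lines as resistant to MTAP inhibition. Six days of blocking that enzyme suffices for a fast line, whereas these need about twelve, possibly because they initially make more of it. Both errors come from allowing only as long as an easy case takes.

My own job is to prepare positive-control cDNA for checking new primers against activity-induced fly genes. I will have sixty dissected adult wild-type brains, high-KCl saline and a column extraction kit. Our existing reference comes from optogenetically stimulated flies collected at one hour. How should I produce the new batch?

Copying that hour would let one stimulus dictate how long another gets, and a slower one would seem ineffective. The old reference is my fast cell line, and the KCl transcripts are the binders still too rare to notice. I could end up blaming good primers for poorly induced material.

KCl really is slower in these brains, for no known reason. At 60 minutes, hr38 is up only about 2.5-fold and most induced genes reflect stress. I will therefore incubate continuously for 90 minutes in 85–90 mM KCl, with NaCl reduced equally, and lyse straight away. I will reserve brains for fresh and 90-minute saline controls, and verify hr38 induction with established primers before using the batch.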